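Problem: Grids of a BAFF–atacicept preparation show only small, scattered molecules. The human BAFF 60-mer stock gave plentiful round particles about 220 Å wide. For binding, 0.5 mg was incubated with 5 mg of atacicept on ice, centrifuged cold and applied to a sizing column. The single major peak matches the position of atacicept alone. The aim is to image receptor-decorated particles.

Likely cause: The complex came out of solution during chilling and was left behind in the centrifuge tube.

Remedy: Retrieve the pellet, add sample buffer and let it reach room temperature. It should dissolve into intact, decorated particles, however badly crosslinked it looks. Repeat the sizing run with the column, buffer and collector at room temperature, and never ice the early fractions. Verify both proteins on a gel and look for particles about 340 Å wide. Concentrating the old supernatant is unlikely to help, since almost no complex may remain there.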